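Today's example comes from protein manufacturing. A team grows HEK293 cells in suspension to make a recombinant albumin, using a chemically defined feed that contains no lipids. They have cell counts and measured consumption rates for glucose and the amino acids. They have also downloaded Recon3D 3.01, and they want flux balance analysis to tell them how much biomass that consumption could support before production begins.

A predicted growth rate is positive only if every biomass ingredient can be supplied. In this release, phospholipids need placeholder acyl groups called Rtotal, Rtotal2 and Rtotal3, and nothing builds them from real fatty acids. Restrict the model to this feed, shut its sinks and demands, and you get zero. Why does the downloaded version grow? A triglyceride sink runs backwards, donating carbon and energy that nobody put in the reactor.

So leave that sink shut and supply the missing link. In the cytosol, let one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA convert reversibly into four Rtotal-CoA. Then let Rtotal-CoA interconvert with Rtotal2-CoA and with Rtotal3-CoA. Equal shares are an assumption, so use measured composition if you have it, conserving CoA.

Test each donor with a temporary demand, because one unavailable donor stops the whole reaction. Watch the octadecadienoyl isomer, since human cells cannot make linoleate. Finally, confirm phospholipid synthesis and growth, and check that with all uptake closed you get no ATP or carbon. You can now estimate biomass, although the lipid fluxes remain unvalidated.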